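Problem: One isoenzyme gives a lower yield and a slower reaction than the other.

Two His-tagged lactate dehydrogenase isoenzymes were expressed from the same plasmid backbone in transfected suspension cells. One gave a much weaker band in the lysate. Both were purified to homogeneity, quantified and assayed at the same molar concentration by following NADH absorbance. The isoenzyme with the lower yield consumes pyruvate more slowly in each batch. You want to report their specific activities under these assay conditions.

A hurried diagnosis would wrongly dismiss the slower rate as a product of weak expression. That worry belongs to assays of transfected cells or crude lysates, where a shared vector can limit one coding sequence much more than another. There, you would compare both in a backbone with a different 5′ untranslated region before blaming either protein.

Here, each cuvette received the same measured amount of pure enzyme. The vector may have affected the harvest, but it did not set the amount assayed. No recloning is needed, and the standard analysis applies.

1. Measure initial slopes and subtract a blank without enzyme.
2. Confirm that doubling the enzyme doubles the rate.
3. Divide the absorbance decrease per minute at 340 nm by 6.22 for a 1 cm path, then multiply by the volume in milliliters to obtain micromoles per minute.
4. Divide by milligrams of enzyme and summarize across batches.

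Report the specific activities with the assay conditions. Describe the yields only as those obtained with these constructs.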